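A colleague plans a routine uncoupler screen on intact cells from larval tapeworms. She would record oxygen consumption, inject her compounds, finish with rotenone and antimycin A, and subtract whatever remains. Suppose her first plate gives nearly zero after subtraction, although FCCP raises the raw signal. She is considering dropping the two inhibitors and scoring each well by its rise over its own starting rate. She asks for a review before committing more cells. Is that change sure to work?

Find out whether the inhibitors work before dropping them. Give FCCP-stimulated cells vehicle, the usual inhibitor dose or ten times that dose, and record for an hour. Include cell-free wells and mammalian cells treated from the same stocks.

No, the change is not sure to work, although it is a workable fallback. Her original calculation fails if respiration is never blocked, because she then subtracts real respiration from itself. Intact larval tapeworm cells can keep consuming oxygen through both drugs while their mitochondria are active. This is unexplained and thinly documented, in germinal layer cells of one *Echinococcus multilocularis* strain, so her plate could also reflect an ordinary technical fault.

If neither cell type responds, she should replace the stocks and check the injection. If her cells fall to a clear plateau that an uncoupler cannot raise, she should subtract as usual, using that dose and time.

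If only the mammalian cells respond, she can switch. She should add 1.5 µM oligomycin, then inject candidate, 0.5 µM FCCP or matched DMSO into separate wells. Each compound needs its own titration, with 0.05–1.6 µM for FCCP. From the readings around that injection, she calculates (OCR after − OCR before) / OCR before, where OCR is the oxygen consumption rate, and compares it with vehicle. The denominator must be well above cell-free background. It still includes any non-mitochondrial consumption, so absolute mitochondrial respiration stays unknown.

Confirmation needs the membrane potential dye TMRE. She should treat cells for one hour with DMSO, FCCP or candidate, testing compounds at 10 µM and at the OCR assay concentration. Staining takes 30 minutes with 0.1 µM TMRE, with both incubations at 37 °C under nitrogen. After three washes, she images and divides each aggregate's integrated fluorescence by its area. She should accept only compounds that both raise OCR and lower fluorescence.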